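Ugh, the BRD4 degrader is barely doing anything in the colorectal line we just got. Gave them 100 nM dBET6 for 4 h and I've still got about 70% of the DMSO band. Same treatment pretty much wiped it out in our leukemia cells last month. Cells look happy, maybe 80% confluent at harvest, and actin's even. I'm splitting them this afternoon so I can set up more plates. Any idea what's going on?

My first guess is drug efflux. Many colorectal lines express plenty of ABCB1 (P-glycoprotein), which pumps out degraders like dBET6. Next would be low CRBN or simply slower degradation, then a stock that has deteriorated since last month.

When you split today, seed enough wells to try these at 50 to 70% confluence, with DMSO controls:

- Give 100 nM dBET6 for 4 h with and without 1 µM tariquidar, added an hour earlier. Restored degradation points to efflux, and you can keep the inhibitor in short experiments.
- Run 10, 100, 300 and 1,000 nM for 4 and 24 h. You may just need more drug or time, though much higher doses can work less well through the hook effect.
- Treat the leukemia cells from the same aliquot. If that fails too, make fresh stock.

If you have leftover lysates from both lines, blot for CRBN and ABCB1 now. Warm the ABCB1 samples at 37°C in sample buffer, since boiling aggregates it.

If CRBN is low, switch to a VHL-based degrader such as MZ1 at 100 nM to 1 µM, bearing in mind that it can be pumped out too. Should neither work, BRD4 siRNA will get you depletion.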